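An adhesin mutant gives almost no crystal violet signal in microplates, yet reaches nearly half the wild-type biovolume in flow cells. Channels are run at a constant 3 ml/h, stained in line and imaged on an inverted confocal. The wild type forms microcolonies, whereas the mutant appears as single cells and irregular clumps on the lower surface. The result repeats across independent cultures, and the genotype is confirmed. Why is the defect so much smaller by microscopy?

Most likely the mutant is settling on the channel floor without really attaching. Crystal violet counts only what survives washing, whereas 3 ml/h in a typical channel gives too little shear to clear sediment from exactly where an inverted confocal looks. Single cells and irregular clumps fit that picture, and the bias repeats in every replicate.

1. Flush every channel identically with medium at growth temperature, avoiding bubbles. There is no standard rate, so use a spare wild-type channel to find one that clears drifting cells without tearing microcolonies. Image the same positions before and after, and report the fraction retained for both strains. Check that remaining clumps are alive with SYTO 9 and propidium iodide before calling them biofilm.
2. Image the ceiling if the working distance allows, or grow with the coverslip uppermost and flip just before imaging. Settled cells should largely disappear.
3. If the mutant stays put, suspect real differences in adhesion between glass and polystyrene, or between media. Repeat the crystal violet assay on glass in the flow medium.

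Check the thresholding too, since automatic settings can inflate biovolume in sparse fields.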